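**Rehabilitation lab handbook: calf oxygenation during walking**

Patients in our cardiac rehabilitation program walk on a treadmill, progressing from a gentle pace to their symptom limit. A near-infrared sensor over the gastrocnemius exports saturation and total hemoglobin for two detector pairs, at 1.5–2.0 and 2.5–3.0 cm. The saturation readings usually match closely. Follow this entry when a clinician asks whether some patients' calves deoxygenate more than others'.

1. Measure adipose thickness at the sensor, however thin the patient. Slope-based readings largely cancel pigment, but fat can dampen both pairs while leaving them matched.
2. For each pair, regress patients' saturation falls on thickness, reporting the slope's confidence interval. A negative slope supports dilution, unless sex or fitness explains it. Flat slopes in small groups are inconclusive.
3. Compare total hemoglobin between pairs. Muscle holds more than fat, so higher long-pair values suggest layering.
4. If falls depend on thickness, include it in patient comparisons, because smaller falls may reflect fat.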